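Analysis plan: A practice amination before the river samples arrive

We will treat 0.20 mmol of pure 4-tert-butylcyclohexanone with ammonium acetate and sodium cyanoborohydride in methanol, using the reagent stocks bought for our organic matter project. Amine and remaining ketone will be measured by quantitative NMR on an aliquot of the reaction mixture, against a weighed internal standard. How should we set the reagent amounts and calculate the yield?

We will use the standard 10 equivalents of ammonium acetate and 2 of cyanoborohydride, without a preliminary dose series. Such a series matters when river organic matter is labeled, passed through solid-phase extraction and judged by its nitrogen-containing signal, because excess reagent can lower that signal and mimic an underdose. Here a single simple ketone is measured directly in its reaction mixture, so no cleanup stands between the yield and the reading.

The ketone supplies 0.20 mmol of oxygen. We will add 154 mg of ammonium acetate in anhydrous methanol under argon, wait 30 minutes, and add 25.1 mg of sodium cyanoborohydride. The mixture will stand at room temperature for 48 hours. All handling will be in a fume hood, with waste kept away from acid because of hydrogen cyanide.

For each resolved NMR signal, we will divide the integral by its proton count and scale it to the internal standard. Total primary amine, corrected for aliquot size and divided by 0.20 mmol, gives the yield. We will accept that figure as measured and extend the reaction if much ketone remains.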